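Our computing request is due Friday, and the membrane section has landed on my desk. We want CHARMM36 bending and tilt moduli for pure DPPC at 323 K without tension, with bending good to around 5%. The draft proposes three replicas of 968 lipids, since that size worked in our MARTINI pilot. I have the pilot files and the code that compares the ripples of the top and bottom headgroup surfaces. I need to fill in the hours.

Before pricing anything, I need to know whether 968 lipids can support the all-atom fit. The pilot can't tell me. Its leaflets move together up to a wavevector qd of about 1.1 nm⁻¹, whereas CHARMM36 leaflets part company around 0.82. Staying below 0.9qd puts my ceiling at 0.74 nm⁻¹.

At a = 0.63 nm² per lipid, L = √(Na/2) comes to 17.5 nm. Putting integers into q = (2π/L)√(i² + j²) gives 0.36, 0.51, 0.72 and 0.80 nm⁻¹. All four qualified in the pilot, but only three do now. With three unknowns, that leaves nothing to test the fit, and every replica would sample those same three.

So the hours should go into a wider membrane. I wouldn't go below 1,500 lipids, and 5% needs about 1,800 or more. Choosing 2,000 gives L = 25.1 nm and five magnitudes, from 0.25 to 0.71 nm⁻¹. The longest waves will be far slower than in the pilot, so I'll request over a microsecond, with a reserve for extension.

For the analysis, I'll take Fourier amplitudes h₊ and h₋ of the two phosphorus surfaces and compute C(q) = Re⟨h₊h₋*⟩. Then I'll fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], letting qd float with the bending modulus κ and tilt modulus κθ. The evidence behind these sizes is thin, so I'll redraw the window from my own qd and go bigger if fewer than four magnitudes survive.

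My error bars will come from the scatter among wavevectors of equal length and from moving the cutoff. I expect κθ and qd to trade off, because qd lies near √(κθ/κ) in DPPC.

I should land near 26 kT and 60 mN/m. I won't use the pilot as a convergence target, because MARTINI's κ should be some 10–15% higher and its κθ about twice as large.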